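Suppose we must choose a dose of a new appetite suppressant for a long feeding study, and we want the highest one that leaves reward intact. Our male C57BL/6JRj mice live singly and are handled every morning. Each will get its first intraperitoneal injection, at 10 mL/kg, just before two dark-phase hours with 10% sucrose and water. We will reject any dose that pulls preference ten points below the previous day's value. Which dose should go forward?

That rule could reject every dose, and saline too. Even in handled mice, an unfamiliar injection raises water drinking, probably through stress. Sucrose intake barely moves, yet preference can fall nearly twenty points. So first inject vehicle before each daily session until water on injected days returns to its uninjected level. Allow about two weeks. Other schedules might do as well, but this one works. Continue up to dosing day, keep a vehicle group that day, and examine each fluid separately. Choose your dose against that group, and never reject one for blunting reward merely because water rose.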